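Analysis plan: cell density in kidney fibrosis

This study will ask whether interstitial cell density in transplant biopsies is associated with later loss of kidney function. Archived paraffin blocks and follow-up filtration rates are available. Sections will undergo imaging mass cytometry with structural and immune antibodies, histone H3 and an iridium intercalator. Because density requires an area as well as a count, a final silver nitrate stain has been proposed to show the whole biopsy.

Silver will be excluded because it could compromise both count and area. Following iridium, as little as 10 µM can produce flakes containing both metals. These may resemble nuclei, and they persist in the iridium image when silver data are discarded.

Antibody-stained sections will receive two Tris-buffered saline washes, intercalator for ten minutes, one five-minute buffer wash and a brief doubly distilled water dip. They will dry overnight at room temperature.

Tissue area will come from cytoplasmic, membrane and matrix channels that jointly cover tubules and interstitium. We will map each channel's 0.5th percentile to zero and its 99.5th to one, clip values outside that range, and average those with good staining. Cells will be segmented from this composite plus iridium.

Before unblinding outcomes, we will verify agreement between iridium and H3 by overlay and Pearson correlation of per-cell means, resolving anomalies in the images. We will then divide interstitial counts by annotated interstitial area and regress change in filtration rate on that density, with one value per patient.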